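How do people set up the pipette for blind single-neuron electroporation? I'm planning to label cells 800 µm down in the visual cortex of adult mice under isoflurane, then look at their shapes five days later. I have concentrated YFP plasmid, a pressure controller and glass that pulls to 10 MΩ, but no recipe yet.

Start from the fact that you will be making holes in a cell. Whatever dissolves your cargo can follow it through them, and ions that belong outside may do damage inside, though that's an unverified explanation.

The tempting diluent here is saline or ACSF. Evidence is sparse, but in mouse cortex either lets you find neurons while leaving them unlabelled, so you would lose the experiment with no hint at the rig.

Use potassium gluconate internal solution. Mix 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add dye and 50–300 ng/µl plasmid, and filter. Creep forward until resistance is up 8–10%, then let off the pressure. If you hear no spikes within two minutes, evoke some with short current pulses before applying the −12 V train.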